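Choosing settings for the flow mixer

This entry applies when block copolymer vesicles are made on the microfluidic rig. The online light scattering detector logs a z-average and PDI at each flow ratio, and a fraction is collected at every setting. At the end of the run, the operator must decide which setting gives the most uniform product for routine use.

1. Use logged PDIs only to screen out clearly broad fractions. Intensity weighting underrepresents small particles and exaggerates aggregates, so values below 0.1 can conceal breadth and similar fractions can rank backwards.
2. Check the remaining fractions by electron microscopy, because scattering can miss small spheres.
3. Fit their small-angle X-ray scattering curves to a vesicle model, including instrumental smearing. Choose the lowest radius standard deviation divided by mean radius, since √PDI is an unreliable width.
4. Record uniformity as unestablished until then, because steady readings demonstrate only precision.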